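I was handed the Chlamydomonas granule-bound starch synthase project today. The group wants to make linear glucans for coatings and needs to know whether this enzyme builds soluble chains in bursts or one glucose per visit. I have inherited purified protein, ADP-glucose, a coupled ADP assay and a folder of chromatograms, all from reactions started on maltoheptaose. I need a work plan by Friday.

Can the folder answer this? Only if maltoheptaose behaves like its products, and I can't assume that. Barley's enzyme looks distributive at a low degree of polymerization (DP), accumulates DP7, and appears modestly processive from DP8, with roughly triple the activity. At low conversion x, products reacting r times faster get extended again in a proportion near rx/2, even with release after every step. So my priority is a longer acceptor with a short one beside it.

First, I'll look for a jump, since the algal enzyme may differ from barley's. I'll measure initial rates on every available length with 10 mM acceptor and 1 mM ADP-glucose, repeating at subsaturating acceptor if necessary for modeling.

Next, I'll pick an acceptor at or above the jump, provisionally DP10, and pair it with maltotriose. Each reaction gets 5 mM acceptor and 7.5 mM ADP-glucose. Soluble starch synthase I will be my distributive control. I'll sample from a few percent conversion to donor depletion, allowing hours for maltotriose. Later samples are out, because ADP can drive the reverse reaction. Growing peaks below the starting length would warn me.

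Then I'll simulate molar concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), using my relative rates for k. Past the longest measured acceptor, I'll hold k constant and then vary it. I'll compare both reactions with the simulation at equal glucose incorporation. A moving bell suggests distributive growth, whereas an extra early tail, while the acceptor still exceeds its first product, suggests processivity.

Fast distributive extension also makes tails, and ADP readings can't resolve that. I'll therefore extrapolate the long acceptor's fraction of products with multiple additions to zero conversion, looking for a positive intercept.

My report will treat each length separately, call the evidence for retention indirect, and note that amylopectin could change the answer.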